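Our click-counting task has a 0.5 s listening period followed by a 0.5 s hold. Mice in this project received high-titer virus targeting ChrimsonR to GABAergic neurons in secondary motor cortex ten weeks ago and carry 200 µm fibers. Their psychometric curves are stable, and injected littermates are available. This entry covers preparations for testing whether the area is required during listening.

1. Start at 10 Hz with 2 ms, 635 nm pulses and 2 mW at the cable tip. Suppression can greatly outlast opsin and GABA-A decay, and a conventional 40 Hz train risks silencing the hold too.
2. Verify this in awake littermates, because the settings have had little validation. Position the optrode fiber 200–300 µm above the electrode tip.
3. Run about 20 sweeps each at 5, 10, 20 and 40 Hz. Include 4 s of baseline, the 0.5 s train and several seconds afterward, so that slow recovery is visible.
4. Score suppressed units as 1 − (train rate / baseline rate). Inspect gaps between pulses, rebound and recovery, which this score hides.
5. Select the slowest train giving near-total suppression and recovery early in the hold. Otherwise, hold errors could pass for listening errors. Adjust power or width if every rate fails, since a taper may only address rebound.
6. Interleave intertrial light to detect nonspecific effects on choice. This does not replace the recovery measurement.
7. Recalibrate for new targets, because circuits differ. Begin at 20 Hz for the superior colliculus.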